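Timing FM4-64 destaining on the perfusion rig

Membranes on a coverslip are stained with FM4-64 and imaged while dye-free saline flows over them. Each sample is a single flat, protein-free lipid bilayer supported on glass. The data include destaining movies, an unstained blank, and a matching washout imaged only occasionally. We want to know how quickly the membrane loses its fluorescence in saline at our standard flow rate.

1. Fit the saline washout directly with F(t) = A exp(−t/τ) + C, after subtracting the blank. FM4-64 decay misleads when it stands in for exocytosis, because vesicles can be retrieved before their dye escapes. Such work calls for a flowing scavenger and, since results vary among labs, a check with a faster dye. A flat, protein-free bilayer retrieves nothing, and dye departure is itself the quantity wanted. Adding scavenger would change it.
2. Start the fit once the chamber solution has exchanged, because earlier frames include the falling concentration of bath dye.
3. Compare the movie with the occasionally imaged washout. If frequent imaging speeds the decay, reduce illumination to limit bleaching.
4. Inspect the residuals. Systematic curvature means one exponential is inadequate, so report the measured half-time instead.
5. Report τ across independent bilayers, with lipid composition, temperature, and flow rate. Call it a washout time constant, since transport and rebinding can contribute along with dissociation.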